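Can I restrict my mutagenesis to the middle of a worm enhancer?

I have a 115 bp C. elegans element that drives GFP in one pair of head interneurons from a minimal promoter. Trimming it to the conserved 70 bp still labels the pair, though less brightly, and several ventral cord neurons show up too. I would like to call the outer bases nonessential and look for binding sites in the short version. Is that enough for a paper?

Your truncation cannot support that claim yet. A core can work with its flanks cut off and still be completely silent between substituted flanks, because the two edits create different spacing and junctions. The ventral cord signal matters here. Your pair may now be lit by broad activity that the whole enhancer controls differently. I would proceed as follows.

1. Take the shortest fragment that remains specific as your reference, which for now is the 115 bp. Keep bases outside the conserved block, since strict alignments can miss functional edges.

2. For each truncation, record the interneurons and other cell groups separately. Try the core backward as well. A weaker, broader or orientation-dependent fragment should not stand in for the reference.

3. Put most of your effort into comparing removal with replacement. Delete the left flank, the right flank and both. Then substitute those same stretches while holding the length at 115 bp. Be ready for some constructs to show no GFP anywhere.

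4. Halve the core and mutate it in blocks. One part may activate widely while another restrains it, so look for gains as well as losses.

5. Rebuild the informative mutations in the reference, and state which construct supports each claim of necessity or sufficiency.

6. If removal and replacement disagree, resist blaming an accidental repressor site. That becomes less likely when nonoverlapping substitutions each abolish expression. Try a second replacement sequence and native fragments of intermediate length, which can be silent even when shorter ones work. Verify silence in several independent lines carrying a transformation marker, with the reference alongside.

The evidence for this behavior is narrow, so I cannot tell you how common it is or whether the chromosomal locus will agree. These constructs will settle it for your reporter. I would worry less if your core had kept both its brightness and its specificity.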